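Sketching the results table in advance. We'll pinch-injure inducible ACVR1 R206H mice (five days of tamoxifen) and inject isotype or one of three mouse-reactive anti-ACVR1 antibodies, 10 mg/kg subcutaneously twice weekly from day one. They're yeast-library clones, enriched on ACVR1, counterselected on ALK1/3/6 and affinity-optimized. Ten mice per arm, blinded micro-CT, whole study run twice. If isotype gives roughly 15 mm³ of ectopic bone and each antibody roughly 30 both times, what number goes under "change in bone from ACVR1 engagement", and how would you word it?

Let's put the subtraction on the board: 30 minus 15 is 15 mm³, a doubling. The isotype arm shares the tamoxifen, injury, injections and IgG load, so we need to ask whether the extra bone comes from binding ACVR1 or binding something else.

Related receptors are the obvious candidates, and affinity optimization can introduce cross-reactivity that matters at 10 mg/kg. But we counterselected against ALK1, ALK3 and ALK6, and the extracellular domains in this family are quite divergent. To explain our result, all three clones would need an unintended activity that increases bone by about the same amount. Unless they are near-identical siblings, that is far less likely than an effect through the target they share. A binding panel on the final antibodies would document this, but we needn't discount the number.

Should the direction worry us, if we hoped for blockade? An IgG has two arms, so it can exclude ligand while pairing receptors, and R206H is unusually easy to activate. More bone is therefore a coherent on-target outcome. We would need a monovalent comparison to attribute it specifically to dimerization, but our column asks only about engagement.

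So we enter about +15 mm³, or +100%, with each antibody's own estimate and confidence interval. We can word it as: "Each of three anti-ACVR1 antibodies approximately doubled injury-induced heterotopic bone in ACVR1 R206H mice relative to isotype (about 30 versus 15 mm³) in two independent studies, indicating that antibody engagement of ACVR1 exacerbates ossification in this model."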